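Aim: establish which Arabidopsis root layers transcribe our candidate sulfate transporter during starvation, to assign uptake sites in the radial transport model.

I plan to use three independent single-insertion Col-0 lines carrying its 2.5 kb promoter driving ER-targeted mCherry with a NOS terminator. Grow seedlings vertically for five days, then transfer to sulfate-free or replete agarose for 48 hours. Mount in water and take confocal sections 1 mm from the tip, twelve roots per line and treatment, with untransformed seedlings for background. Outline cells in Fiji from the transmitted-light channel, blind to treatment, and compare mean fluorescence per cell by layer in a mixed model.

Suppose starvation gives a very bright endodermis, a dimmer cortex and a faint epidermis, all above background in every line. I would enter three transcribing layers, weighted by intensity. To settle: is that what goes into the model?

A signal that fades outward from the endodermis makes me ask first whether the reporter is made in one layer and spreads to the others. Protein inside the ER generally stays in its cell, but free mCherry passes readily through plasmodesmata, so everything depends on targeting being complete. The construct's design cannot tell us that. It has been found experimentally in Arabidopsis roots, though the evidence is limited, that ER-targeted mCherry can also produce a free, mobile fraction, for reasons that remain unsettled. Beside a very bright endodermis, that could give exactly this dimmer cortex and faint epidermis.

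None of your controls would expose it. The three lines share one construct, so each would leak alike. Untransformed seedlings measure only autofluorescence, and imported mCherry is real signal above that. Replete roots do not help, because the halo would rise and fall with its source. Blinding and the mixed model cannot reveal where a protein was made, and averaging over each cell discards the useful evidence, which is where the signal lies within it.

I would enter the endodermis and leave the other two layers unresolved while you reimage starved roots from each line. Use high magnification and thin sections through the dim cells' nuclei, exposing for those cells. A network with a ring around a dark nucleus earns a layer its place in the model. Signal filling the nucleus and cytoplasm means that it is probably receiving mobile protein and should not be counted on this evidence.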